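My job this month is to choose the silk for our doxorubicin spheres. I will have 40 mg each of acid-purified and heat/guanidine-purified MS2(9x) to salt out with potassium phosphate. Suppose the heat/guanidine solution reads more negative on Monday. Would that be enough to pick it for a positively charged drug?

No, because the drug meets spheres, and assembly flips the ranking. The acid stock makes spheres about twice as negative, with roughly 1.7 times the loading, though I need to confirm that for my batch. I'll read A260/A280 first, since that route skips DNase and stray nucleic acid would bind drug too. Then I'll leave 1 mg of each sphere type overnight in 1 ml of 25 µg/ml aqueous doxorubicin and subtract what stays in the supernatant. Clean acid stock is my working choice, and uptake gets the final say.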